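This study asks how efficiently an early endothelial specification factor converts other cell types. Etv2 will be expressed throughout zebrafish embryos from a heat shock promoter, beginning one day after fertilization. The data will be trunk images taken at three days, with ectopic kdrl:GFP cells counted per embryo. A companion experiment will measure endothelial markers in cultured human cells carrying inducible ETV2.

The primary estimate will use a single shock, because reinducing a normally transient factor can abolish even its target's reporter. We will separately score two and four shocks, 12 hours apart, matching starting and imaging ages and heating siblings without the inducible transgene equally. We expect strong ectopic signal after one and essentially none after four, although the supporting evidence is qualitative. Weakened native vessel signal will flag possible harm. Human cells can convert under sustained ETV2, so cultures will also receive several days of continuous induction, with and without withdrawal.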